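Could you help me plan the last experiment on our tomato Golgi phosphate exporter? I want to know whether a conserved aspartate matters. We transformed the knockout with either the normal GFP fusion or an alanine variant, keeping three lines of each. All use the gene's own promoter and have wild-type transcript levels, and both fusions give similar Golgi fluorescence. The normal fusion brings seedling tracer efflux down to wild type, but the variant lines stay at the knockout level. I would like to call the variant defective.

That is the right reading. I would hesitate if these were strong overexpressors, where an active exporter can keep efflux high, probably by straying to the plasma membrane. Your lines express at wild-type levels, however, and the matched normal fusion rescues, so that concern does not apply.

Finish with ordinary biological replicates, running all six lines beside wild type and the knockout. Divide medium counts by medium plus tissue counts, and plot each line separately. If the pattern holds, report that the substitution impairs function without visibly altering Golgi targeting.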